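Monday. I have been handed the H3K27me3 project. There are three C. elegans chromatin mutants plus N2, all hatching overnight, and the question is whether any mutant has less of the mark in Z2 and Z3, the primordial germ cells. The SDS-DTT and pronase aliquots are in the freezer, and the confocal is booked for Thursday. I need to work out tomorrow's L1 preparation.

What else would make a mutant look dim? The antibody might never get inside. I could time digestion on N2 and copy that, but some strains open in 7 minutes and others take 15–30. Having no known cuticle defect guarantees nothing. Giving everything half an hour could shred the quick ones.

So I need a dissecting scope beside me and a separate decision for each tube. After 2 minutes of SDS-DTT and five washes, my matched pellets each get 100 µL pronase E at 15 mg/mL, with a few 25-gauge needle passes every minute. I'll look at 1–2 µL every few minutes. Once fragments and dustlike cells pick up, that tube gets 900 µL L-15 with serum, two washes, and fixative. I'll write down all four times.

At the confocal I'll check somatic staining first, then divide each germ nucleus's mean intensity by its nearest somatic neighbor's in the same slice and average per worm. That assumes the mutations spare the somatic mark. Anything intact at 30 minutes and blank goes down as a failed preparation.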